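## A recommended enzyme can leave DNA uncut in the mix

Adding a restriction enzyme directly to a droplet digital PCR (ddPCR) reaction does not ensure that cut DNA enters the droplets, even when the vendor recommends that enzyme. In QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF at about 5 U per reaction leave plasmid supercoiled and human genomic DNA largely intact after 15 minutes at room temperature. ScaI-HF cuts both under the same conditions, although some plasmid stays circular.

Be alert whenever a protocol relies on digestion during bench setup to linearize plasmids, fragment genomic DNA or separate linked copies. Taking that step on trust can mean analyzing intact DNA as though it were cut. For tandem repeats, the likely cost is undercounting, because linked copies share a droplet.

## Active enzyme, wrong conditions

HindIII-HF fails because of the reaction conditions: the same enzyme cuts the same DNA in its own buffer. A successful digest in that buffer therefore cannot vouch for your ddPCR setup. Why this combination of mix and temperature hinders some enzymes while sparing ScaI-HF is unknown.

## Test digestion in your own mix

Incubate about 140 ng of DNA in 22 µL of your 1× mix, using your usual enzyme dose, time and temperature. Run it on an agarose gel beside uncut DNA and a digest in the enzyme's own buffer. Successful digestion shifts a plasmid with one site to its linear length and turns genomic DNA into a smear.

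## Switch to an enzyme that cuts

Replace a failing enzyme with one that works in the mix. In the supermix above, use 5.5 U of ScaI-HF per 22 µL for 15 minutes at room temperature, provided it cuts where you need and spares your amplicons. Better cutting does not necessarily raise low plasmid counts.

If you must keep HindIII-HF or BamHI-HF, first try 15 minutes at 37 °C before generating droplets. Both cut in the mix at that temperature, but it is uncertain how completely they cut and how the step affects ddPCR results.

Digesting separately and diluting into the mix is also workable, but is not known to be better and might lower recovery or add false positives. Confirm any change in ddPCR with blanks and a fresh standard.

## Other enzymes and mixes

Whether the failure extends to probe mixes, other platforms or non-HF enzymes is uncertain, so run the gel for each new combination. If your sample resembles the digested control, carry on. If it resembles uncut DNA, switch enzymes and repeat the gel before running samples.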